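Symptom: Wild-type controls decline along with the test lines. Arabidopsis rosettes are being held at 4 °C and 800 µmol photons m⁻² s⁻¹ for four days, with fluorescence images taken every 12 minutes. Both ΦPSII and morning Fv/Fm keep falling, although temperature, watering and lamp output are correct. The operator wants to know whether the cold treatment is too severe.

The usual response is to soften the treatment, which overlooks possible injury from the measurements. Despite adding little light, saturating pulses repeated more often than hourly can substantially inhibit chilled plants.

Restart with fresh plants, measure every 60 minutes, and hold daytime dark relaxation near two minutes, as longer periods may also cause stress. Because this limit is poorly established, include equally chilled and illuminated plants measured only before dawn. Compare Fv/Fm daily and ΦPSII once on the last day. Extend the interval if the regularly imaged plants score lower.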